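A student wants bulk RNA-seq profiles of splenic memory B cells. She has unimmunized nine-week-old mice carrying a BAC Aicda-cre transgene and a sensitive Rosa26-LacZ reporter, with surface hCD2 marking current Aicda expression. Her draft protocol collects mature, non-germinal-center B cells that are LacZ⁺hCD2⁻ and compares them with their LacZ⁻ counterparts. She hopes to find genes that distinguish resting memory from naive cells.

**1. What would her memory tube probably contain?**

It could hold mostly naive cells. Developing B cells can express enough Aicda to recombine the reporter while staining negative for hCD2. The mark is permanent, so removing CD93⁺ transitional cells leaves behind all those that have already matured. Bulk RNA from that mixture would make memory look misleadingly similar to naive cells.

**2. How can she estimate the problem before sorting?**

In each pilot mouse, she should divide the labeled fraction of T2 cells, b, by that of mature non-germinal-center cells, f. Assuming steady labeling and equal survival, b/f is roughly the share of labeled mature cells attributable to development. A value approaching one means that LacZ says little about memory. A Cre-negative mouse cannot substitute, because it lacks the recombination in question. Findings vary between laboratories, and less sensitive reporters or tamoxifen-pulsed Cre may give much less background, so she must measure it for her own driver, reporter and age.

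**3. What should she sort, and how should she validate it?**

She should gate live singlets, followed by dump⁻CD19⁺B220⁺CD138⁻ cells, with CD3 in the dump because some T cells are labeled. Successive CD93⁻CD43⁻, CD38⁺GL7⁻ and LacZ⁺hCD2⁻ gates define the parent population.

The decisive step is demanding another sign of memory. She should collect IgM⁻IgD⁻ cells, ideally IgG⁺ or IgA⁺, as switched memory. For unswitched memory, she should exclude marginal zone cells and separately collect IgM⁺ cells bearing CD73, CD80 or PD-L2, reporting that marker-negative memory is lost. If numbers fall short, she can pool mice, or immunize, wait at least four weeks and add an antigen probe. She should not widen the gate.

Finally, she should sequence the JH4 intron alongside unlabeled naive and germinal center controls. She should compare the fraction of sequences mutated, since a few can inflate the mean. This demonstrates enrichment without establishing purity.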